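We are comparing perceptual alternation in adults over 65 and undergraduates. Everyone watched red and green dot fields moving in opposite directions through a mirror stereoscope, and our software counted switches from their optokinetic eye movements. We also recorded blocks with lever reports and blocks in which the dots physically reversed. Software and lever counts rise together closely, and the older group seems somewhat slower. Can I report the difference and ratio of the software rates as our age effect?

Calibrate first, because those numbers probably understate the effect. If software catches a fraction h of switches and invents f per minute, it reports M = hT + f for a true rate T. Slow observers read too high and fast ones too low, while the correlation stays excellent. Support for this pattern is still slim, so test it in your extra blocks.

For each age group, regress software rate on lever rate, counting only changes between exclusive percepts. The slope gives h and the intercept f. Verify both against the physical reversals, since lever errors also lower the slope. Then match events within about 1.5 seconds around the usual lag, allowing for chance. Don't shorten your filter on the assumption that brief percepts are being lost; look at where the misses fall.

With similar errors in both groups, report (Myoung − Mold)/h and (Myoung − f)/(Mold − f) beside the raw values. Compare blinks and tracking loss too, because extra false counts in the students could inflate the gap. If errors differ, apply (M − f)/h separately by group. Bootstrap participants through both stages, check the correction on held-out blocks, and mention that passive viewing may alter the coefficients.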